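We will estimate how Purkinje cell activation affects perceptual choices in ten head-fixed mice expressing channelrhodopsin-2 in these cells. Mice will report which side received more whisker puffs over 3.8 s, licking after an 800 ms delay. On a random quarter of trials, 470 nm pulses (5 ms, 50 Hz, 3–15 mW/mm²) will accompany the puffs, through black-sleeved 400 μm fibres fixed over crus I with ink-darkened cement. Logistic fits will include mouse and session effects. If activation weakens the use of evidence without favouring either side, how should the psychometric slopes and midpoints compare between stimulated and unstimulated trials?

Let's imagine we get flatter curves, yet Purkinje cells had nothing to do with it. Random interleaving and our mouse and session effects would all look fine, because they cannot separate opsin activation from the light that always accompanies it. So we need to ask whether light alone could do the job.

We can start with heat. A 400 μm fibre has an area of about 0.13 mm², giving roughly 0.4–1.9 mW during each pulse. At a 25% duty cycle, we average only 0.1–0.5 mW for 3.8 s. That should warm the tissue by a few tenths of a degree at most, whereas we would expect to need something nearer a degree for a substantial behavioural effect.

Could the mice see the flashes instead? They would have to be distracted enough to lose track of the puffs. The sleeves and dark cement block the main escape routes, and blue light is heavily attenuated between cerebellum and retina. A faint glow is possible, but it is an unlikely source of appreciable impairment. Opsin-negative mice would test both possibilities directly, though neither changes our prediction.

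We should therefore see a shallower slope on stimulated trials, with an essentially unchanged midpoint, near zero puff difference for unbiased mice. Plotting rightward choices against right-minus-left puffs, we expect both arms to move towards 50%. In the logistic fit, that means a negative stimulation-by-evidence interaction, with little or no stimulation effect on the intercept.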